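A hasty look at electron micrographs can pass a defective plant geminivirus as properly assembled. Normal particles consist of two fused shells, but coat proteins unable to make the junction still yield pairs of separate shells, probably tethered by DNA. Counting every pair overstates assembly.

Scanning micrographs of the mouse ear invite a similar mistake. In the FVB/NJ strain, the plate atop each inner hair cell enlarges in adulthood, for unknown reasons, and resembles a diseased one until sections reveal its normal interior. In both cases, two different things share a silhouette and get counted under one name.

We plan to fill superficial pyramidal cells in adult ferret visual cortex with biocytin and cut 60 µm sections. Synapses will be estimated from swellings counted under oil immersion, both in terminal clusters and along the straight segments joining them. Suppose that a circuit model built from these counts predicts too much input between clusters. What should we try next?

Here too, a silhouette is the only evidence of identity, so anything else that widens an axon enters the total. A synaptic bouton corresponds to the fused particle, and a swelling without a synapse to the tethered pair. As with the hair cell, telling them apart requires a view inside.

In the corresponding cells of cat primary visual cortex, nearly all cluster swellings form synapses, but only about half of linking swellings do. The others hold mitochondria without vesicles. If ferrets are similar, the model has been given connections that don't exist.

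First rerun it with separate counts, provisionally multiplying cluster swellings by 1 and linking swellings by 0.55, and varying the latter factor from 0.4 to 0.7. Then calibrate for the ferret. Select swellings of every counted size from both compartments in several cells, and follow each through serial electron microscope sections, seeking vesicles and a postsynaptic density. Divide synaptic swellings by all those examined to obtain each compartment's own factor.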